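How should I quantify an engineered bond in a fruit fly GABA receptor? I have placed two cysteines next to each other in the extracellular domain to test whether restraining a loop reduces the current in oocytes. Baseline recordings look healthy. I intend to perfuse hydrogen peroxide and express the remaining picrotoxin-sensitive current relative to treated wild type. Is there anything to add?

Try 1 µM copper sulfate for about 40 seconds, and include both single mutants. Peroxide can suppress current through one unpaired cysteine, beyond rescue by DTT, so a wild-type comparison can exaggerate your bond's effect. Brief copper can link the pair while sparing the controls. Look for a change in the double mutant alone that survives washing and reverses after one minute in 10 mM DTT. These conditions come from one pair in another channel, so test wild type first, then quantify with whichever reagent moves your controls least.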